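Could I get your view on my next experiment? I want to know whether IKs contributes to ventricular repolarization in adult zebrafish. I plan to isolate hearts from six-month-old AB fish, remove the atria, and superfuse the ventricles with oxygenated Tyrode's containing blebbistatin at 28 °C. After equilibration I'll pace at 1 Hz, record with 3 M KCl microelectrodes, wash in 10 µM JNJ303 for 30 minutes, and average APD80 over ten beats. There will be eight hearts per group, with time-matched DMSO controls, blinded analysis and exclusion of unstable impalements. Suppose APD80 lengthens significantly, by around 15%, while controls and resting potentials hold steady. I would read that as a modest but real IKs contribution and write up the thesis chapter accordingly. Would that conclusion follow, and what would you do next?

A 15% prolongation with steady controls would persuade me that JNJ303 does something, so my question is which current it acts on. Time-matched DMSO hearts account for solvent and rundown, blebbistatin is present in both groups, and fixed pacing removes rate changes provided capture holds. Stable resting potentials argue against damage or substantial inward rectifier block. None of those controls identifies the drug's target.

JNJ303 earns its selectivity on mammalian IKs, where KCNQ1 is assembled with KCNE1, and its potent block depends on that accessory subunit. I would not assume the zebrafish channel matches. Adult zebrafish ventricle appears to have little KCNE1 relative to KCNQ1, so much of its current may pass through channels that respond poorly to this compound. A real contribution could therefore be largely invisible to your drug.

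The concentration raises the opposite problem. At 10 µM you are, roughly, a hundredfold or more above the half-blocking concentration for mammalian IKs, in a range where IKr inhibition becomes plausible. Zebrafish ventricular repolarization relies heavily on IKr, so even partial block could produce your 15%, with resting potential unchanged. The modest effect is thus no reassurance of selectivity. Simply lowering the dose would not settle things either, because a negative result could mean either an absent current or an insensitive channel.

I am fairly confident that the conclusion would not follow from this experiment alone, although IKs may well contribute. I would describe the result as JNJ303-induced prolongation, with a real risk that IKr block explains it, and add two tests before writing the chapter. First, apply a chemically unrelated blocker that does not require KCNE1, such as HMR 1556, at a concentration that suppresses the zebrafish current, then add JNJ303. Prolongation by the first drug with nothing further from the second would support IKs. Second, voltage-clamp isolated ventricular myocytes to confirm that suppression and see whether either drug reduces the E-4031-sensitive tail current at your working concentrations.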